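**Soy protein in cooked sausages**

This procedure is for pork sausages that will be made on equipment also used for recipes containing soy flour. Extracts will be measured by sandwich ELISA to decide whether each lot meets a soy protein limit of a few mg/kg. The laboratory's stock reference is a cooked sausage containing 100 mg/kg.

Most analysts would first correct with the stock reference's recovery. That roughly halves trace egg results in wheat cookies with the Morinaga kit; for soy sausages, check.

1. Dose matching sausage at the limit before cooking, so it undergoes the same processing.
2. Assay three separate extractions beside the stock reference and a blank to compare recoveries.
3. If recoveries agree precisely enough to exclude a decision-changing gap, keep the factor.
4. If the low-level recovery is clearly lower, confirm with a fresh premix to exclude underdosing, then judge lots against the limit reference.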